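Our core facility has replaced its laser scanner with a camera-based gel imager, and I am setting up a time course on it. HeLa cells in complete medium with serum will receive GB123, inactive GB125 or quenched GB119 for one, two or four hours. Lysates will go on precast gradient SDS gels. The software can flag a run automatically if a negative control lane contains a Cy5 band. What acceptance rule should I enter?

Do not require an empty GB125 lane, because that would reject good runs. Non-quenched Cy5 probes can label serum albumin without a warhead, and the signal withstands SDS-PAGE, whichever imager records it. Allow a strong band near 66 kDa with GB125 and GB123, and a weak one with GB119. Flag GB125 bands at roughly 24–35 kDa instead. Add JPM-OEt-pretreated samples, and quantify only bands that the inhibitor suppresses and GB125 does not label. The evidence is qualitative, so confirm the control pattern on a full-gel image before fixing your rule.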